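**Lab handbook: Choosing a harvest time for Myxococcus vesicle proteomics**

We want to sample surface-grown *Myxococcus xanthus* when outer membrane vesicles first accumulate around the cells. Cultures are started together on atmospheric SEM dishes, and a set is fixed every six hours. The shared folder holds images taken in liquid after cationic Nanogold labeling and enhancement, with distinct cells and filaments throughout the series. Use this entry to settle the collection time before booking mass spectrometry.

These pictures form when electrons scatter back from gold on charged surfaces. Tiny vesicles seemingly gather too little, so their accumulation can pass unnoticed.

1. Counterstain each time point after enhancement, because timing requires visible vesicles. Use the hood, and follow every stain with water washes.
2. Rinse with pH 7.4 buffer (0.15 M cacodylate, 2 mM calcium chloride). Add 2% osmium tetroxide plus 1.5% potassium ferricyanide in it for 20 minutes, so that metal binds the membranes.
3. Treat with filtered 1% thiocarbohydrazide for 20 minutes and then 2% aqueous osmium tetroxide for 30, which attaches a second layer.
4. Strengthen the signal with 2% uranyl acetate (4 °C, overnight), then 0.4% lead citrate (2 minutes).
5. Image in roughly 10 mg/mL glucose at 30 kV. Include purified vesicles and a cell-free dish to test visibility and precipitation, since experience with this stain rests on one other species.
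6. Choose the earliest reproducible rise in vesicles per cell. Check the supernatant yield too, as imaging reaches only about 2–3 µm deep.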